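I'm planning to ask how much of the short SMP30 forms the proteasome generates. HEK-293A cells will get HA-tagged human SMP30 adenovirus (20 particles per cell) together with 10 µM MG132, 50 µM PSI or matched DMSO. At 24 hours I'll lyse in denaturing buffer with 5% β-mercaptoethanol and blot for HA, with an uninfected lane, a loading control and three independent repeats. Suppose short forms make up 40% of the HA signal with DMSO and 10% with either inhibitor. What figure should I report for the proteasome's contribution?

My first calculation is (40 − 10)/40, or 75%, but that assumes both cultures make comparable amounts of SMP30 over comparable times. HEK-293A cells supply E1, so the vector replicates. From roughly eight hours onward, 20 particles per cell can become thousands of genomes, with most protein made late. Inhibitors added with the virus act within about an hour, and a full day at these doses is likely to impair replication, translation and survival. I could easily be comparing heavily infected cells with poisoned cells expressing severalfold less. If short forms depend on expression load or late infection, that alone could explain the drop, and a loading control would not correct it.

I also wonder about other targets. Both compounds are peptide aldehydes that can inhibit calpains and cathepsins at low micromolar concentrations or below. At 10 and 50 µM, substantial inhibition is plausible, so their agreement is not independent evidence for the proteasome.

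Then there is the denominator. Forty units of short forms beside 60 of full-length protein become 10% if full-length protein rises sixfold with short forms unchanged. That much stabilisation seems unlikely alone, but a smaller rise would still distort the estimate.

I would report only that the short-form share fell from 40% to 10% with these inhibitors, without assigning 75% to the proteasome. To measure its contribution, I would establish expression first, preferably in a non-complementing line, then run a pulse-chase of about four to six hours with epoxomicin, using E-64d as a calpain and cathepsin comparison. The reduction in short forms produced per labelled full-length protein would give a defensible figure.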